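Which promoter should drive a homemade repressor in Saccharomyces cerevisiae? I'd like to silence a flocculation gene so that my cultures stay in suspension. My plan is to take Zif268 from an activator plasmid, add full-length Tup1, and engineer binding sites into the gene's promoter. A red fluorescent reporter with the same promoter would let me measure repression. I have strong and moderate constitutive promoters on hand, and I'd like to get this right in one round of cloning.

Most people would pick the moderate promoter and assume that it keeps the fusion harmless. But Zif268–Tup1 can cripple growth even at that level, with transformants still too small to pick after more than a week. The fusion probably binds unintended places in the genome and represses genes that growth depends on. Zif268's good behaviour in a VP16 activator doesn't carry over.

The choice that matters is the binding domain. TetR–Tup1 allows normal colony growth, and you are engineering the target promoter anyway. Insert four tet operators into it and into the reporter. For the driver, one option that works is the HAC1 promoter, about tenfold weaker than TEF1, on a centromeric plasmid.

This arrangement represses an operator-bearing TEF1 promoter more than 100-fold. Measure your own promoter against its modified version without repressor. Look at individual cells, since a little under a tenth stay brighter with the plasmid-borne fusion, and verify that 50 µM tetracycline restores expression throughout. Spend your one round of cloning on TetR–Tup1.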